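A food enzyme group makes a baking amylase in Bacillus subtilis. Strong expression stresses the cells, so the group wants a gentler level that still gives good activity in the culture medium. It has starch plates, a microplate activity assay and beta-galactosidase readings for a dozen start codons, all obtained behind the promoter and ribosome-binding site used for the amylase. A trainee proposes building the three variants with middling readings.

Question 1. Will those three necessarily give middling amylase expression?

No. Each reading belongs to a codon and a coding sequence together. Changing the gene can alter mRNA folding and nearby starts, moving strengths severalfold and reordering even the usual start codons. An apparently dead codon may become useful.

Question 2. What should the group build and measure?

After checking for other early in-frame starts, it should randomize all three positions of the amylase's own start and verify the mixture by sequencing. Starch halos provide a first screen, followed by activity and biomass measurements against the parent. The chance of sampling an acceptable variant is 1 − (1 − f)^n, for acceptable fraction f and n colonies. With two suitable codons among 64, 95 colonies give about 95%.

Question 3. What needs confirming?

Support for this approach comes from a few genes in E. coli, and Bacillus may accept a different range of starts. The group should sequence, remake and reassay its chosen variants, measuring amylase protein too. Including the trainee's three would show whether the reporter ranking transfers.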